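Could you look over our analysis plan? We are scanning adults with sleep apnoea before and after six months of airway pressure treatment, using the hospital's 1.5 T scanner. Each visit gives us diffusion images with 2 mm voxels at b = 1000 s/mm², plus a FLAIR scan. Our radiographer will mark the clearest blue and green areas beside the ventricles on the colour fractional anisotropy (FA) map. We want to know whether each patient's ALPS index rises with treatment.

Change the map your radiographer draws on. Colour reports only a voxel's dominant direction, so clear blue or green tissue with normal FA can still contain left–right fibres. These raise Dxx, the very diffusivity you hope to attribute to perivascular water. A 10% share in one region can add roughly 0.1 to the index. Pairing visits will not cancel this if the region lands on a crossing only once.

1. Fit the tensor for each visit and divide the middle eigenvalue by the smallest to map λ2/λ3. A second fibre direction tends to raise this ratio.
2. Duplicate the colour FA map and black out everything above 1.8. That cutoff is empirical, so check on pilot scans from your machine that known crossings go dark and coherent tracts survive. Then freeze it.
3. Conceal patient details and visit order. With both maps open, find the slice through the lateral ventricle bodies that best separates blue projection fibres from green association fibres.
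4. On the darkened copy, put a 2 × 2 voxel region in each band on each side. Move any that includes a black voxel or a lesion seen on FLAIR.
5. Calculate ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), where x is left–right, y is front–back and z is head–foot.
6. Place regions independently on the ordinary map, and report the treatment change both ways.

Expect the screened values to be lower and usually less scattered. If an apparent benefit shrinks after screening, fibre architecture may explain part of it.

The mask overlooks sparse crossings and those shallower than about 50°. Because λ2/λ3 resembles ALPS, it also lowers the index partly by construction and could hide a real perivascular response. Support comes from a single scanner, without tractography or tracers, so even a rise after screening would not establish improved glymphatic function.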